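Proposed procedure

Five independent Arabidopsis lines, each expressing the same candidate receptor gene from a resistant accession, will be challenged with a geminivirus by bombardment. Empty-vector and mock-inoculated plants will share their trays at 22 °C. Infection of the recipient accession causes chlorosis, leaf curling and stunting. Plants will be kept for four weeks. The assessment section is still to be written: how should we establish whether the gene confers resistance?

Comments on the missing section

Several distinguishable outcomes will occur on each plant, and it would be convenient to condense them. But condensing discards the differences among them, and the effect may lie in just one. Vision researchers face this when flickering bars stimulate many of a neuron's inputs at once. The summed response conceals the inputs' individual shapes, which in models can explain its preference for one direction of motion.

Your three symptoms are those inputs, and an overall severity grade is their sum. It would tend to undersell the gene. Moved alone into a susceptible plant, a resistance gene may suppress one symptom and diminish viral load tenfold or more, leaving another nearly intact. You cannot tell in advance which will persist, so write the section as follows.

1. Score each symptom from 1 to 5, blind, against that line's mocks, at roughly 10, 14 and 28 days.
2. Take neither their sum nor their maximum. Test each against empty-vector plants, correcting for multiple comparisons.
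3. Determine viral load in young leaves by qPCR, and see which symptoms track it.
4. Require reproducibly less virus and relief of at least one symptom in independent lines. Do not require the donor's health.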